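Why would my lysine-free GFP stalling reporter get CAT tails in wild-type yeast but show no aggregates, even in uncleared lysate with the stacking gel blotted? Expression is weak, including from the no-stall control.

Most likely there is too little protein to aggregate. Removing lysines lets stalled chains escape Ltn1 and keep their CAT tails, but GFP accumulates poorly without lysines, possibly because it misfolds. That fits your weak no-stall control.

1. Switch to an HA-tagged Protein A ZZ domain, which stays abundant with every lysine changed to arginine. Keep junctions lysine-free, and follow it with a hammerhead ribozyme and in-frame GFP, with no intervening stop. Ribosomes stall at the cleaved end, giving aggregates visible in plain extracts. Keep this pairing, since the stall type may also contribute.
2. Check the replacement arginine codons, since CGA and CGG translate poorly in yeast. Use mainly AGA, leaving any stall codons unchanged. If the vector is limiting, use TDH3 or GAL1 on a 2-micron plasmid.
3. If you must keep GFP, try proteasome inhibition plus immunoprecipitation, though this disturbs proteostasis. An N-terminal 3xHA tag aids detection without adding lysines. A superfolder backbone, ltn1Δ or modest Rqc2 overexpression might help.

To check either carrier, blot no-stall versions with and without lysines from the same vector, using a shared tag or polyclonal anti-GFP. If both are weak, blame the vector. A much weaker lysine-free band suggests an unsuitable carrier, while normal GFP levels with dim fluorescence suggest misfolding.

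Run the lysine-containing stalling reporter in ltn1Δ as your positive control, and include an unboiled sample. If that also shows nothing, try SDD-AGE or a filter trap. Once aggregates appear, as a smear well above the tailed monomer, confirm that they vanish in rqc2Δ, because a misfolded carrier can aggregate without tails.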